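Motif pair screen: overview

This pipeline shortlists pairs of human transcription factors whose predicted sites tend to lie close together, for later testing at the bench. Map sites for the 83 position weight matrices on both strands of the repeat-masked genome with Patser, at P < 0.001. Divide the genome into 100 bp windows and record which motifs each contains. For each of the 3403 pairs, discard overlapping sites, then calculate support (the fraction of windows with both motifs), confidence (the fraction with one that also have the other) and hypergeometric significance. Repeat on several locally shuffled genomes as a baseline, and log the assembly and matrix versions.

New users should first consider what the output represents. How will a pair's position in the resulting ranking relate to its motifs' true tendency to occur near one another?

Let's put rough numbers on the board. Each window offers nearly 200 positions across both strands, so at P < 0.001 a typical motif appears in about 17% of windows and an independent pair in about 3%. Masking leaves roughly 15 million windows, giving over 400,000 chance co-occurrences per pair. We have plenty of counts, and occupancy is well below saturation.

Would another window size give different winners? At 50 bp, occupancy is roughly 8%, and at 200 bp it is roughly 30%, so neither saturates. Two sites 20 bp apart share a 100 bp window about 80% of the time and a 200 bp window about 90% of the time. Wider windows dilute enrichment, but do so broadly across pairs. To overturn the ranking, many leading pairs would need sharply different preferred spacings near the window limit. For ordinary short-range clustering, we expect some swapping of neighbours with much the same leaders.

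What about motifs that are simply common, or share a preference for GC-rich sequence? Both can raise raw scores, and with these counts even a 1% excess can be highly significant. This is why the shuffled baseline matters. Local shuffling retains regional composition, and repeating the pipeline reproduces the effect of discarding overlaps, while masking has already removed most repeat-driven pairs. Preserving dinucleotides in the shuffle makes the comparison fairer for CpG-containing motifs.

Read against that baseline, the ranking should broadly track the motifs' real tendency to lie close together, with strongly associated pairs near the top and small differences in rank meaning little. We should judge strength by the excess over the shuffled genomes, since tiny P-values will be common. Moderate changes in window size are unlikely to transform the shortlist, and the bench work will determine whether the factors actually cooperate.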